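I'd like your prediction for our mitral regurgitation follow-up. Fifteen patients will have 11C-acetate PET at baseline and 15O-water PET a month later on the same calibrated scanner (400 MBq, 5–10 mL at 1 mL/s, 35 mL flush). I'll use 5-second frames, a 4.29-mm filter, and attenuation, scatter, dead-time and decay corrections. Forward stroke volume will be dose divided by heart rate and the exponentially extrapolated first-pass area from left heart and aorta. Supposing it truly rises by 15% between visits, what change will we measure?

You should measure a rise of about 15%, give or take a few points in the group mean. My first question is whether switching tracers matters, since myocardium retains acetate while water washes out. But that difference develops after the arterial first pass you're integrating. Both tracers cross the lungs with little net loss, and modest delay or spreading of water preserves the area, while extrapolation removes recirculation. Their different half-lives are covered by decay correction. Oxygen-15's longer positron range adds little blur relative to these large blood pools. With the same scanner, injection and filter, calibration and partial-volume biases should largely cancel between visits.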